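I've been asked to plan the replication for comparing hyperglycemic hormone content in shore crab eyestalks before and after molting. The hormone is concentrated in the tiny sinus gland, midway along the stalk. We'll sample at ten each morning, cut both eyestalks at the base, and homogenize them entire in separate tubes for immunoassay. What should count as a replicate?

A daily rhythm is the first thing people will ask about, but the fixed sampling hour covers that.

What catches my eye is a target packed into one small spot. If collection can miss that spot, absence of tissue passes for absence of hormone. In pericardial organs, losing the bars that carry ecdysis-triggering hormone, especially around the molt, can imitate 95% depletion. Evenly distributed CCAP fails as a control because it doesn't share that localization.

But that requires leaving tissue behind. Our gland stays inside the stalk, and the entire stalk goes into the tube at both stages. I need no completeness scores or spare animals for exclusions. I'll average each crab's two eyestalks, count the crab as the replicate, and use an ordinary power calculation.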